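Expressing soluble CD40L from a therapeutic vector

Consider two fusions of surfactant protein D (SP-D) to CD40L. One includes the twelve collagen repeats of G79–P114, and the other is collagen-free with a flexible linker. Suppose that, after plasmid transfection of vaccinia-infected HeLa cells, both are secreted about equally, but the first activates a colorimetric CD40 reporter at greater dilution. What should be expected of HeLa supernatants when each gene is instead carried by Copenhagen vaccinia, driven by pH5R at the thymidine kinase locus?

The order will be the opposite. The collagen-free virus gives much more active supernatant, because the twelve-repeat virus yields less protein. It is tempting to carry the transfection result forward, but supernatant activity depends on quantity as well as potency, and the similar expression seen with plasmids does not survive the move into recombinants. What lowers the yield remains uncertain; both poor protein production and poorer viral growth or spread are possible.

Such a loss is not universal. An anti-PDL1 single-domain antibody fused to CD40L, for example, retains its activity when expressed from a virus. Other partners, segments, vectors or cells call for their own comparison between the winner and a structurally different runner-up.

In practice, whenever a collagen-containing SP-D fusion wins the screen and the product is a virus, construct the collagen-free linker recombinant in parallel. Infect cultures of identical seeding density at a multiplicity of 0.1, and examine the 48-hour medium by activity assay and immunoblot. Take forward the virus with the stronger output.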